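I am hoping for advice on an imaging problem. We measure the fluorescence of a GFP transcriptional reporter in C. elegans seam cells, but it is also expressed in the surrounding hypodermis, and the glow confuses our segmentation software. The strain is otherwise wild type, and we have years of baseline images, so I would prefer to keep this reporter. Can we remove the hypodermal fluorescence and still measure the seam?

Try a GFP hairpin driven by dpy-7syn1 in your current strain. You might dismiss RNAi because it travels between worm tissues, but this construct can darken the hypodermis while leaving the seam visibly undiminished. The variant matters, since the native promoter has weak activity in dividing seam cells and might erode your signal.

Downstream of the promoter, place an outron, a few hundred base pairs of GFP coding sequence, an intron spacer, the same fragment in antisense and the p10 3′UTR. Inject this with a red co-marker. Establish unsaturated exposures for each tissue on siblings without the array, then image carriers identically. Grade each signal as absent, reduced or unchanged, expecting some worms to retain their glow.

Because you need intensities, also test the array against scm::GFP, where hypodermal glow will not distort the comparison. Support for seam sparing is only qualitative, and reports of spread differ among labs, so verify it at your stage and dose. If that marker weakens, repeat in sid-1 mutants. Rescue implicates transport, whereas no rescue suggests promoter leakage.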